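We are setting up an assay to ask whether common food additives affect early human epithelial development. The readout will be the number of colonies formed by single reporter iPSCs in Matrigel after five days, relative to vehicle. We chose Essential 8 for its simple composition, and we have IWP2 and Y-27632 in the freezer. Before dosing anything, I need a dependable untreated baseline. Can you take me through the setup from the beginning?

Build the baseline on serum albumin and Y-27632 together. Essential 8 is made without albumin, and widely spaced cells embedded in it die even when Y-27632 is present. Your controls could lose much of their colony yield before any treatment. With both, survival can match that obtained with CloneR.

1. Dissolve 200 mg human or bovine serum albumin in 20 mL complete Essential 8 for a 1% solution, and pass it through a sterilising filter.
2. Add 20 µL of 10 mM Y-27632 and 20 µL of 2 mM IWP2, for final concentrations of 10 µM and 2 µM. If you prefer 10% CloneR, it replaces the albumin and Y-27632 only.
3. Dissociate to single cells and allot about 3,000, in 100 µL of this medium, to each 35 mm dish.
4. Mix with 100 µL cold Matrigel, plate, and leave at 37°C for 30–60 minutes. Top up with 3 mL of the seeding medium.
5. At 24 hours, switch to medium free of albumin or CloneR. Maintain IWP2 to the end to suppress mesoderm. Keep Y-27632 at first, as the best time to stop it is unknown.
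6. Score on day 5, using efficiency (%) = 100 × colonies / cells seeded. Should survival disappoint, try leaving the supplements in throughout.
7. Confirm that colonies are single-layered rosettes around one Ezrin-lined lumen, positive for OCT4, SOX2, NANOG and OTX2, and negative for TBXT.
8. Seed a mixture of fluorescent and unlabelled cells separately. Colonies containing both arose by aggregation.

These doses are starting points, and the approach has worked unevenly in different hands. Establish its value for your reporter line with triplicates of each supplement singly, both combined, and CloneR. Albumin also binds many small molecules, so keep its amount and timing identical in treated and vehicle dishes.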